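A test built around one form of a thing can leave other forms uncounted. I have been reading about R-loops, where RNA pairs with DNA and pushes one strand aside. People count them as whatever the enzyme RNase H removes. Some survive when the loose strand folds up, probably because the fold is so stable, and are scored as something else. The test has become the definition.

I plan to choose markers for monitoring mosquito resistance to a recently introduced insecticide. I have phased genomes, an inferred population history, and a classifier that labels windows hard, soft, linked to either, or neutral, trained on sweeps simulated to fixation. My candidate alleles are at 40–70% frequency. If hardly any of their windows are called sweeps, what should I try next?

My definition is narrow too, and whatever falls outside it must be filed elsewhere. Completed sweeps correspond to the digestible R-loops, and alleles still spreading to the survivors. The analogy can't tell me which label they get. I would have guessed soft, but partial hard sweeps can come out mostly linked and rarely soft, even when perfectly centered, probably because they resemble a completed sweep's flanks. I could discard my best markers as bystanders.

On a gel I could simply count the surviving band, but linked calls include real bystanders, so I need to retrain. I'll add partial hard, partial soft and a linked class for each, with about 2,000 simulations per class and partial sweeps ending at frequencies of 0.20–0.99. Results differ between labs, so I'll compare both models on held-out simulations. The new one should recover most partial hard sweeps at little cost to the original five classes.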